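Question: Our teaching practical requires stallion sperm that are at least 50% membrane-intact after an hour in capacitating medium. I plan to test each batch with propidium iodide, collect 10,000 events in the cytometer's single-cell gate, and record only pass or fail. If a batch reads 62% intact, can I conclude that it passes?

Best answer: Your gate leaves part of the sample out, which distorts a result whenever the excluded cells differ from the rest. Someone skimming cultured mouse fat cells off a spun tube, for instance, can lose them to the pellet, probably because they hold too little lipid to float.

Your medium does produce such a selection. Motile sperm agglutinate and are gated out, leaving an excess of dead cells, so live staining can understate membrane integrity by 20–30 percentage points.

To spoil your decision, though, the error would have to lift a failing batch over the line, and it pushes the other way. Putting the missing live cells back could only raise your 62%. Since you aren't reporting the percentage itself, run the stain as planned and mark that batch as a pass.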